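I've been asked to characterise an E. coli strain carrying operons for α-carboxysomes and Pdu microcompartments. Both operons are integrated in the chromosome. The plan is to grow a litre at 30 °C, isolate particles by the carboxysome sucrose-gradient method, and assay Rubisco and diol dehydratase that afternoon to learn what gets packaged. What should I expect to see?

The obvious worry is plasmid loss, but chromosomal operons dispose of that.

I'm less comfortable letting one retained fraction speak for everything in the cell. Spins sort material by how it sediments and what it sticks to, so something plentiful can vanish from the tube I keep. In worm homogenates made without detergent, even a gentle clearing spin removes membrane-bound protein, making a protein that has merely moved look depleted.

My equivalent would be Pdu particles leaving in a discarded fraction, and me reporting failed dehydratase packaging. In Salmonella, each compartment's purification gives its own activity and none detectable from the other, although sizes match and shell proteins mix. The reason is unknown, so for E. coli, Rubisco without dehydratase is only my suspicion.

To settle it, I'll halve the culture before lysis. One half gets the carboxysome protocol, with sonication and a 10–50% sucrose gradient. The other gets the Pdu protocol, with B-PER II, lysozyme and collection at 20,000 × g. I'll alter neither, pass single-operon strains through both to measure selectivity in this host, and assay both enzymes in every preparation.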